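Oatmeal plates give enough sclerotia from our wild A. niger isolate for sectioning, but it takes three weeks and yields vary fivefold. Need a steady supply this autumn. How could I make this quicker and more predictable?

For speed, try malt extract agar with 1% (v/v) Triton X-100 at 30°C, spreading about 25 to 100 conidia per plate to give separate colonies. The detergent induces sclerotia at the colony margins, often by day 6. It also works in oatmeal, potato dextrose and Czapek yeast agars, but not in minimal or complete medium. The other good candidate is Czapek yeast autolysate agar with several autoclaved raisins pressed into the surface. Isolates differ, so run both against your oatmeal, with four plates each at 25°C and 30°C, and count at days 6, 10, 14 and 21. Choose on the worst plate as well as the average. If yours responds poorly to 1% Triton, try 0.05, 0.1 and 0.5% and a second base medium.

Yields can vary between runs even with Triton, so standardise the inoculum and start a batch every week, which gives you a steady supply even if nothing gets faster. Make one large conidial suspension from a plate that yielded well and freeze single-use aliquots in 20% glycerol at minus 80°C. Serial subculture can erode sclerotium production, and freezing the conidia may itself encourage it.

Much of your variation probably comes from the oatmeal, light and drying. Use one batch of oats, blend them finely and swirl while pouring, because the solids settle. Pour a fixed 30 ml, inoculate the same number of spores in the same pattern, and keep the plates in a dark, loosely closed box without Parafilm. Light tends to favour conidiation, so use spare plates for checking progress.

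To harvest, flood with 0.05% Tween in a safety cabinet, loosen the sclerotia with a soft brush and rinse them on a sieve of about 250 micrometres. Section a few from any new medium alongside your oatmeal ones before switching, since early ones can look full-sized before the rind and interior have matured, and keep to one medium and age for anything you'll compare.

If neither alternative beats oatmeal, stay with it and pour enough each week to cover your lowest yield. For ordinary histology, you can also fix the surplus from good batches and hold it in 70% ethanol or embed it, so one or two large harvests may cover the whole autumn.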